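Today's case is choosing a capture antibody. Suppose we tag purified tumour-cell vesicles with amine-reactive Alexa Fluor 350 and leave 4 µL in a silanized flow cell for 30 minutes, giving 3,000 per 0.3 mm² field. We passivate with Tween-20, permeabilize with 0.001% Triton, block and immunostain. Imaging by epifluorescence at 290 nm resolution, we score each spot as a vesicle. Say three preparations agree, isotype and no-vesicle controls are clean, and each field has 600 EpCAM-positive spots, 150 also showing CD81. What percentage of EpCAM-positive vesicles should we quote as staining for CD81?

The count gives 150/600, provided a spot usually represents one vesicle. Two unresolved neighbours, one bearing EpCAM and the other CD81, would imitate a double-positive. However, 3,000 vesicles in 300,000 µm² is only one per 100 µm². A circle of radius 290 nm covers 0.26 µm², so roughly 0.3% of vesicles will have an unresolved neighbour by chance. That affects one or two of the 600 spots, against 150 double-positives.

Clumping could evade that calculation, but would need to involve dozens of those spots to matter, and none of the listed steps favours it. Alexa Fluor 350 has one reactive group, so it cannot cross-link vesicles, and it makes their surfaces more negative. Silanized glass holds them apart before any bivalent antibody arrives, while Tween and blocking protein reduce sticking. Nothing given suggests extensive aggregation during purification.

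The reagents might instead remove or mask antigen. Triton can dissolve membranes, but 0.001% is roughly fifteenfold below its critical micelle concentration, and Tween-20 is a much milder detergent that vesicles generally tolerate. The dye could modify an epitope's lysines, and the glass could hide part of each vesicle, but ordinary labelling modifies only a fraction of amines and the upper surface stays accessible. These effects may dim marginal spots, yet are unlikely to alter substantially a figure defined by detectable staining.

The figure to quote is about 25% of EpCAM-positive vesicles staining for CD81, with no correction needed for chance overlap.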